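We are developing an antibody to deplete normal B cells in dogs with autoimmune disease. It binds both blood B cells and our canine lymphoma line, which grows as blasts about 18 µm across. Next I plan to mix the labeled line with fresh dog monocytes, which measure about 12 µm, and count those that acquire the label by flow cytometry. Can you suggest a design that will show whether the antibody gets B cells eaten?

Those blasts are wider than the monocytes meant to enclose them. Even well-coated cells might stay outside, making a useful antibody look inert. Start with primary canine B cells, which are smaller and are also your intended target.

This caution is borrowed from human HIV work, where findings vary and size remains an unproven explanation. Test it by running your line alongside.

1. Enrich blood B cells by negative selection, and label targets and monocytes with different dyes.
2. Incubate 30,000 targets with antibody for 30 minutes at 37°C. Try 0.05–1 µg/mL, with isotype-matched and antibody-free controls.
3. Add 90,000 monocytes for three hours. Refine these starting doses and times for dog cells.
4. Wash and stain a B-cell surface marker that your antibody does not block, to exclude attached targets.
5. Gate on the antibody-free wells, then subtract the isotype control's percentage of target-dye-positive monocytes from the test percentage.

Confirm whole-cell uptake by microscopy. If only primary cells are ingested, the antibody works and the line is unsuitable.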